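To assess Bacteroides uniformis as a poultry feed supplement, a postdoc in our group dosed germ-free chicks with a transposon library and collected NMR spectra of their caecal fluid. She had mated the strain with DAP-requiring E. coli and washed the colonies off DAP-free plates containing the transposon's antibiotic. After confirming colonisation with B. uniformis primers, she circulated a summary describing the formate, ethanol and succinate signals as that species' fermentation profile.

E. coli makes all three compounds, and nothing here excludes it. The donor usually tolerates the transposon's antibiotic and can outlast DAP withdrawal, while B. uniformis primers are blind to it. Evidence on how often it persists is thin, so she should look directly.

The chicks matter most. Their caecal DNA should undergo shotgun profiling, or at least E. coli qPCR, beside germ-free material, extraction blanks and a donor spike. Donor-specific markers and culture should back up any signal. Each species' load is its share of bacterial reads, corrected for genome size, times the cytometric total per gram.

She should also incubate the outgrown dosing culture in air on plates with and without DAP. Growth only with DAP implicates the donor, while growth without it suggests escape or other contamination.

Finding only B. uniformis would justify her summary, with a detection limit added. Finding donor would mean reporting a mixed exposure with both loads, then confirming the main signals in chicks given pure wild-type B. uniformis.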